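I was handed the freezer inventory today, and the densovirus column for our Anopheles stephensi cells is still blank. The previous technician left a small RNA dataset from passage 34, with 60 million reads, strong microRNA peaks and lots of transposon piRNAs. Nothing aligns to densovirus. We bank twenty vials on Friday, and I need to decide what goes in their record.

I should run densovirus PCR on DNA from the very batch we are banking, using two viral amplicons, a host gene, a known positive and a water blank. Copying that zero into the inventory would assume that infected cells always make viral small RNAs, and some persistently infected stocks make essentially none. I have no good estimate of how many, so I need to check ours. Those strong host peaks only tell me the library worked. I'll pencil in "undetermined," then enter "infected" for a confirmed positive or "virus not detected" for a controlled negative.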